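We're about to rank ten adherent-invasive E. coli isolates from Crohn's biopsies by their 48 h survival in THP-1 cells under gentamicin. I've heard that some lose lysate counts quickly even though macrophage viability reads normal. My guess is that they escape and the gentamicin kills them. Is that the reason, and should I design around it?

Design around it, yes. Some isolates do escape alive despite normal viability readings. That probably contributes to their faster decline, but by an unknown amount, and worse intracellular survival might explain most of it.

During the sharpest drop, wash and withhold antibiotic for two hours, then plate supernatant and lysate. Test every isolate for multiplication using timed platings of macrophage-free supernatant, as optical density is too insensitive. Shorten the window if it grows.

Keep your ranking if monolayers are intact and supernatant shares are uniformly low. Otherwise, report release alongside it and call no high releaser cleared.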